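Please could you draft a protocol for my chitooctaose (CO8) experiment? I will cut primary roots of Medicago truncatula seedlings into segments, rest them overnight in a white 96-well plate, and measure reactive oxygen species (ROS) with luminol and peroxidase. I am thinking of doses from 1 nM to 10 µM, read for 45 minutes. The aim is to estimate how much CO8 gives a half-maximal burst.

Plan to run the series with and without 1 mM acetazolamide, after one plate to check that the drug suits your assay. Medicago lateral roots deplete about half of the applied CO8 within 10 minutes, so you cannot assume your doses will last. This chitinase inhibitor slows that loss, and it strengthens the burst in primary root segments given 1 µM CO8. The stronger burst may reflect preserved CO8, or a general rise in responsiveness.

1. Put equal amounts of tissue in equal volumes. The loss rate in your segments may differ from that in lateral roots, and you can follow it roughly with timed MALDI-TOF samples. If CO8 stays steady, skip the drug.

2. Pretreat half the wells with 1 mM acetazolamide for 30 minutes. Give the rest 0.1% DMSO, matching solvent and pH throughout.

3. Include acetazolamide in the treated wells' elicitor mix, so it remains at 1 mM for the whole reading.

4. On the first plate, test CO8 and the non-chitin elicitor flg22 at doses that give clear but submaximal bursts. A saturated burst could hide an increase. Add blanks and tissue-free peroxide wells, and run everything in both conditions.

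5. If only the CO8 response increases, preservation is the more likely explanation, so keep both conditions for the full series. If the flg22 or peroxide signal shifts, estimate sensitivity without the drug. If nothing changes, drop it from your ROS assays, although CO8 may still be disappearing. This check applies only to ROS, not to calcium imaging.

6. Run the dilution series, subtract the matching blanks, and fit each retained condition separately.

Because protection is incomplete, avoid calling a treated midpoint the true sensitivity. Express every midpoint as a starting CO8 concentration, and place the DMSO result beside any acetazolamide result you report.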